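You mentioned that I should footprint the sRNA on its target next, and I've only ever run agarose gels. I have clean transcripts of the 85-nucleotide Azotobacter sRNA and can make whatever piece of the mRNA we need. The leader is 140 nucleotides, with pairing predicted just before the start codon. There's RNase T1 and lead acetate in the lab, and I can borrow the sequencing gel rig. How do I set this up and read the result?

End-label the mRNA, cut it lightly with and without unlabelled sRNA, and look for bands that fade. Use the whole leader plus about 60 coding nucleotides to preserve local folding.

1. Dephosphorylate the transcript, label its 5′ end with phosphorus-32 using T4 kinase, and gel purify it. Without isotope clearance, use a fluorescent end label, a scanner and about tenfold more target.
2. Heat the RNAs separately for one minute at 95 °C and chill. For each 10 µl reaction, combine 0.1 pmol target and 1 µg yeast RNA in 10 mM Tris pH 7, 100 mM KCl and 10 mM magnesium chloride. Add 0, 20, 100 or 500 nM sRNA and incubate for 15 minutes at 30 °C.
3. Treat separate sets with T1 (try 0.01 to 0.1 units for three minutes) or fresh lead acetate (5 mM for one to two minutes). Pilot the doses first, keeping about 80% of the RNA uncut. Lead is toxic, so collect its waste.
4. Stop with excess EDTA, phenol extract, precipitate and dissolve in formamide dye.
5. Include uncut RNA, an alkaline ladder (pH 9.2, 90 °C, about five minutes) and a G ladder made with T1 on denatured RNA.
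6. Pre-run a 6 to 8% acrylamide, 7 M urea gel to about 50 °C. Flush the wells, load heated samples and run until xylene cyanol nears the bottom. Have the rig's owner help you pour, using premixed acrylamide because the monomer is neurotoxic.

Number the bands from the G ladder. T1 cuts after unpaired Gs and lead cuts most flexible positions, so your footprint is a patch that fades with increasing sRNA while other bands hold steady. Stronger bands nearby suggest refolding, whereas a uniformly faint lane means sample loss. A pairing mutant of the sRNA should lose protection.

If nothing changes, check binding by gel shift and try adding Hfq. If the site is poorly resolved, run longer or trim the 5′ end.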